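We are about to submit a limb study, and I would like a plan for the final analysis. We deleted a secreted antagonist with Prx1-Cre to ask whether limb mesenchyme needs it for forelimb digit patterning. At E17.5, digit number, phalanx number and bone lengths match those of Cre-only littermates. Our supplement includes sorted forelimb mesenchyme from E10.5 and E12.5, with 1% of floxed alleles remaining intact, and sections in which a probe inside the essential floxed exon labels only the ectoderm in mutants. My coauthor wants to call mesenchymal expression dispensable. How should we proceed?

Your coauthor's wording is justified, provided that you attach it to the forelimb traits you examined.

I would object if the claim rested on the driver's reputation or on a fluorescent reporter. A standard early driver can delete a given allele incompletely, and the remaining cells can provide enough secreted protein to keep development normal. In that situation a second driver, even one that starts later, may uncover a requirement.

Your supplement answers that concern. You examined the gene itself in forelimb mesenchyme while the digits were being patterned. The minimum fraction of null cells is max(0, 2p − 1), where p is the fraction of alleles deleted, so your value of 0.99 gives at least 98%. The sections also show no surviving patch of mesenchymal expression. I would not delay submission for another cross.

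1. Finish scoring the skeletons with genotypes concealed. Count each embryo once, because its two forelimbs are not independent samples.

2. Compare mutants with their Cre-only littermates. Give the fraction with any digit abnormality, and report differences in bone length with confidence intervals, so that the precision of the negative result is clear.

3. Move the sorting data and sections into the main figure, since the conclusion depends on them. Labs report mixed experiences with Cre efficiency, so advise readers to check deletion with their own alleles.

4. State the finding as follows: "Mesenchymal expression of the gene is dispensable for forelimb digit number, phalanx number and bone length at E17.5." Leave hindlimbs and postnatal growth out of the claim.

5. Mention in the discussion that a paralog or the ectoderm could be compensating. Combined deletions would test those possibilities, but they address a further question, and you do not need them to support the sentence above.

Once those steps are done, go ahead and submit.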